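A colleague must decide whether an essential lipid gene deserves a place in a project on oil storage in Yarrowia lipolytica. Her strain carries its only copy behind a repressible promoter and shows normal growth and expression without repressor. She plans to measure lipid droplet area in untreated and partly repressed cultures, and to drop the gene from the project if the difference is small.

Comparing the strain with itself misses any droplet defect that precedes repression, so she could discard an important gene. One essential Candida albicans gene shows such baseline defects despite normal growth and expression; whether hers does needs testing.

She should also measure droplets in the wild-type parent and in her strain with a native-promoter copy restored, treating all three alike. If untreated droplets match wild type, her plan holds. An unrescued difference calls for checking the strain and constructs. If the restored copy rescues, she should judge the gene on its whole departure from wild type.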